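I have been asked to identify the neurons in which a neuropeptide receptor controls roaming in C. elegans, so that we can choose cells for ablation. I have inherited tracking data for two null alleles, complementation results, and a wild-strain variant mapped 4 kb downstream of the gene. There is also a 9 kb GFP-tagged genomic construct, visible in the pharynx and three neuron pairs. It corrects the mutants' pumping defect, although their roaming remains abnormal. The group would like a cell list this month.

I should first rescue roaming with overlapping fosmids extending roughly 25–40 kb on both sides of the gene, and only then list cells. The present reporter does not restore roaming, so it may be dark in exactly the neurons we want.

Could I just extend it through the variant? That would add the place where two strains differ, while leaving out any distant enhancers they share. Those could be upstream as easily as downstream.

I will co-inject the fosmids at about 10 ng/µL each with a red marker and let them recombine in the array. Each single clone, the old construct and the marker alone will go in alongside. I need at least three lines per mix and three tracking sessions per line, with pumping scored separately.

If only the combination restores roaming, I will confirm that a receptor-disrupted version fails, then shorten each end. My starting distances are borrowed from one locus and may be generous. Finally, I will tag the receptor within the working span, verify that it still rescues roaming, and draw ablation candidates from that pattern.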